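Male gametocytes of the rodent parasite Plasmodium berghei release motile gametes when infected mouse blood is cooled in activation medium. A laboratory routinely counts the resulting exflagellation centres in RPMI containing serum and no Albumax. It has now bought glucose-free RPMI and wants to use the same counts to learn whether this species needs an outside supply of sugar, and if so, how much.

A count reflects the number of mature males, the glucose available and whatever other support the medium provides. Dividing by a control from the same blood, given glucose and 10% serum, cancels the first factor. The other two are linked because serum contributes to both.

Setting serum to zero therefore changes two things. In P. falciparum it makes exflagellation erratic despite plentiful glucose, apparently because an unidentified component is lost. A low count then no longer points to glucose alone. We need some serum, and must work out how much is tolerable.

Serum adds glucose in proportion to its volume, while each of n washes leaves a fraction r of the old liquid. Thus:

background ≈ serum fraction × serum glucose + starting glucose × rⁿ

With serum glucose at 5 mM, the first term is 500 µM at 10% and 5 µM at 0.1%. Starting from 10 mM, three washes that each leave 5% add about 1 µM. P. falciparum responds half-maximally near 100 µM and saturates near 300 µM, so 10% hides its requirement. At 0.1%, human serum supplies negligible glucose yet still supports full activity when glucose is added.

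Those values come from one strain of a different species, so they give only a starting point for P. berghei.

1. Prepare buffered, glucose-free RPMI with serum ranging from 10% through 0.1% to zero, each with and without 2 g/L glucose.
2. Wash cells three times at 37°C in their matching medium, serum included. Work quickly and evenly to limit ATP loss.
3. Activate at about 20°C with 100 µM xanthurenic acid. Count centres at a fixed time when the control is active, ignoring mere rounding.
4. Repeat with at least three independent preparations, choosing the lowest serum level whose glucose arm reliably matches the control.
5. At that level, titrate glucose from 0 to 0.1 g/L. If counts respond, fit a four-parameter curve and confirm that background lies well below its rise.
6. Restore glucose only at activation in one extra tube to check for washing damage.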